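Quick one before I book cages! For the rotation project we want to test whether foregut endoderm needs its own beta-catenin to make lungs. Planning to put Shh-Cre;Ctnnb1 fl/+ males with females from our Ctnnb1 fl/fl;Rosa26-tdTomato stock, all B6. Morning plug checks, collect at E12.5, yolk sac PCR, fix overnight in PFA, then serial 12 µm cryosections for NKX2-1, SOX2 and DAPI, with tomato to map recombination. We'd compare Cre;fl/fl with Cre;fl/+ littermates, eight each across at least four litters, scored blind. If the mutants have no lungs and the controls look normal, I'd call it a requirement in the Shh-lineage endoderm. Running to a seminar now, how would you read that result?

Let's start with what separates our mutants from their littermates. The usual Shh-Cre is a knock-in that disables one copy of Shh, which matters because Shh itself helps build the lung. Both groups carry that allele, though, so they share the reduced dose, Cre exposure, reporter and background. Normal lungs in Cre;fl/+ embryos would show that these, even with one Ctnnb1 copy lost, are insufficient to explain the defect.

Next we can check the cross. Each wanted genotype should make up a quarter of embryos, so we need roughly four to six litters. Bringing Cre through the father avoids maternal Cre deposition. Unexpected early, widespread recombination would show up as tomato throughout the embryo, while deletion of the paternal allele in sperm would still leave tissues outside the lineage with a working maternal copy.

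Could we mistake delayed or unrecognisable lungs for absent ones? Buds appear at about E9.5 and are well branched by E12.5, so a modest delay would not erase them. Serial sections guard against missing a rudiment, and DAPI and tomato would reveal buds even if they had lost NKX2-1. SOX2 helps show whether the foregut tube persists. This stage cannot cleanly separate failed specification from later loss of progenitors, but either would be a requirement for making lungs.

Finally, Shh-Cre also acts in the notochord, floor plate and posterior limb. An indirect midline effect is conceivable, but it is a much less natural explanation than deletion in the very epithelium that forms the buds. The stronger rival would be deletion in the surrounding mesenchyme, which this driver should spare and which tomato lets us inspect.

Go ahead and book the cages as planned. If mutants lack lungs and controls look normal, we can be fairly confident of a requirement for beta-catenin in Shh-lineage endoderm, with little risk that the design has misled us.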